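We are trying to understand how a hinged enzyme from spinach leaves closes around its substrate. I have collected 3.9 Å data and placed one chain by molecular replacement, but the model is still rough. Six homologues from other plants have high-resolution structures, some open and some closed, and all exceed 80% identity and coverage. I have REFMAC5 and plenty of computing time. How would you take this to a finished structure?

Put MAKE HYDROGEN NO in every script before you do anything else. It is natural to assume that riding hydrogens can only help, as they improve packing information with no new parameters. Yet when REFMAC5 works with data poorer than 3 Å, R free normally ends up about half a percentage point worse with them, and occasionally more than a point.

Leave the X-ray weight on automatic as well. Hand-picked small weights tend to lose a few tenths of a point.

Now order your six references by adding their global and local r.m.s.d. to your model, smallest total first, and favour those above 85% identity. Use ProSMART to prepare seven restraint sets: the nearest one, two and three, the furthest one, two and three, and all six. The distant ones matter for a hinged enzyme, because another conformation can rescue a poor starting model.

For each set, run two jobs in succession. The first has 40 cycles, no jelly-body restraints, and the keywords EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. The second continues for 20 cycles with the external restraints swapped for jelly-body restraints at sigma 0.01. Keeping them apart lets your own data adjust the model once the references have guided it. Add one run with only backbone hydrogen-bond restraints and one with only jelly-body restraints.

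Score each result as Q = R free + c × (highest MolProbity percentile − that result's percentile), and take the lowest. Calculate c as the spread of R free over the spread of percentiles, using zero if all percentiles match. The winner's R free will be slightly optimistic.

Finally, verify better Ramachandran statistics and examine the difference density, especially at the hinge. If refinement sticks, repeat molecular replacement from other conformations. The hydrogen effect is unexplained and could differ in your release, so one matched pair of runs is a sensible check.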